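If you add a rising quantity to a falling one, you can get a number that says nothing happened. Take an enzyme working on a fluorescent version of ATP. When the enzyme changes shape, the glow increases. When it lets go of the product, the glow decreases. Let release follow fast enough and the two can cancel, which is probably how a real step goes missing. Any detector that responds to two things at once is open to this.

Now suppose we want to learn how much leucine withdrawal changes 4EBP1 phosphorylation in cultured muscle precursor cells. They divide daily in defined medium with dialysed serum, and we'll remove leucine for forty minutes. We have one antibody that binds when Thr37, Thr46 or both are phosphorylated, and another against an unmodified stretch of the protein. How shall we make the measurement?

Notice that our first antibody responds to two things at once. Disappearance of the doubly phosphorylated protein is our dimming, and any build-up of the singly phosphorylated protein is our brightening. Rapamycin can drive them apart like that, and we should suspect that leucine withdrawal might. On a blot, we could conclude that these cells hardly sense leucine.

So a flat band wouldn't establish a flat response. Happily, our two forms differ by 80 daltons, and we can let the antibody collect them while a mass spectrometer tells them apart. Grow the controls with light lysine and arginine, and the cells to be starved with heavy. After treatment, mix equal amounts of protein and digest 100 to 200 micrograms, keeping both sites on one peptide. Capture with the phosphosite antibody, and use the other on separate beads to report total protein. Then take heavy over light for the single form, do it again for the double, and divide each by the total-protein ratio.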